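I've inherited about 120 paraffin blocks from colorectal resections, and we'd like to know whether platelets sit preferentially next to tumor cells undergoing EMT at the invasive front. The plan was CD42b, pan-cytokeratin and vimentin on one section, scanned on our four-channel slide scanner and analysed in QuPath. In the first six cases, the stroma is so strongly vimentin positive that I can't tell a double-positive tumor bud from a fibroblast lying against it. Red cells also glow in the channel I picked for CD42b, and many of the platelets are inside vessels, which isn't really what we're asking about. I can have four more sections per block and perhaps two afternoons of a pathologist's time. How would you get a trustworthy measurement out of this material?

I'd drop vimentin as the main readout and define EMT-like cells as cytokeratin positive with lost membranous E-cadherin. That largely removes the fibroblast problem, and convincing tumor vimentin is uncommon in colorectal cancer anyway.

1. Use one section for DAPI, pan-cytokeratin, E-cadherin and CD42b. Put CD42b in far red, where red cells glow least, and bright cytokeratin in green. Optimize on spare tissue, including a no-primary control and an autofluorescence quencher.
2. Stain the adjacent section for cytokeratin, CD31 and CD42b with DAPI, and register it to mask vessels. Small vessels shift between sections, so use this slide's own platelet signal to confirm that the pattern is extravascular. Keep two sections for repeats.
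3. Spend the first pathologist afternoon marking invasive fronts on existing H&Es and excluding hemorrhage, necrosis and ulceration. Use the second for a blinded check of your QuPath calls.
4. Fix thresholds on about ten cases, using normal mucosa as the E-cadherin reference. Measure platelets as stained area, since they won't segment individually.
5. Compare extravascular CD42b area per unit stroma within about 20 µm of E-cadherin-low versus retained cells at the same front. Account for vessel distance and bud status, and treat each patient as one replicate.

If fluorescence remains unreliable, use chromogenic CD42b and cytokeratin double staining and compare buds with cohesive glands, reporting that as an association with budding.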